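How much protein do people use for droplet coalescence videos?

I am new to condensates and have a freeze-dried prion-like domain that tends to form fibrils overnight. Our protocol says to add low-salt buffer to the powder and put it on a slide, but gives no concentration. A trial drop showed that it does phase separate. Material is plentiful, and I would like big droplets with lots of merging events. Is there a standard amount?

There is no standard amount, but the useful range is likely to be narrow and fairly low. Find it like this.

1. Locate the lowest concentration that gives visible droplets, then prepare two, four and eight times that amount.
2. Bring every sample to the same final pH, as more powder brings more leftover acid.
3. Film each at the same time after dissolving, before thioflavin T fluorescence starts rising in a parallel sample.
4. Choose the one with sizable droplets and the highest fraction of contacts ending in a merger.

It is tempting to load heavily because the equilibrium volume of dense phase rises with total protein. However, a sticky domain at high concentration can stop growing almost immediately, leaving tiny beads that merely adhere. Such a sample may even be less cloudy than a weaker one, and adding buffer can make its droplets larger. Turbidity therefore cannot pick the winner.

The evidence for this behavior is narrow and its mechanism is unsettled. If your series shows droplets growing and merging all the way up, use the higher concentration.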